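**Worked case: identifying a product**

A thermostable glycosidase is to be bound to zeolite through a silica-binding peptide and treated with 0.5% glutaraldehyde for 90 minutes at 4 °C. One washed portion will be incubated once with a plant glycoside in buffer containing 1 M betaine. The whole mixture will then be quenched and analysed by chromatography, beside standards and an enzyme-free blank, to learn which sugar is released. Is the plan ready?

A lightly secured layer is entering a liquid that can loosen it. This misleads when detached material is discarded, or when the conclusion depends on where that material sits.

Some enzyme probably will detach here. Short, cold crosslinking on zeolite can require about 10% glutaraldehyde, and after 0.5%, betaine elution leaves roughly half as much bound activity. That would spoil a measurement of reuse.

This experiment, however, has one incubation and asks only for the identity of a sugar. Released enzyme stays in the tube, and cleaves the same bond as bound enzyme. The plan is ready. Keep the 0.5% treatment, incubate, quench, clarify the sample, and match the new peak to the standards.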